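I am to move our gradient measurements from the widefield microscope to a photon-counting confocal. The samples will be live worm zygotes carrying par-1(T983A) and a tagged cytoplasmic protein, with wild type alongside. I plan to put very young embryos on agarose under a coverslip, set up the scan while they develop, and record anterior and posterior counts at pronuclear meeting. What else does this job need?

This mutant can give variable results when compressed, on any microscope. Does squeezing upset polarization in progress? My guess is that it could, though leaving the uterus early might be responsible instead. I should compare gradient mean and spread at meeting in both genotypes, mounted early or late, with and without spacers. If early embryos differ, I will first try letting all embryos polarize in the mother. That means keeping only those whose maternal pronucleus is already migrating, or just meeting its partner, at coverslipping. I will not count two visible pronuclei as sufficient.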